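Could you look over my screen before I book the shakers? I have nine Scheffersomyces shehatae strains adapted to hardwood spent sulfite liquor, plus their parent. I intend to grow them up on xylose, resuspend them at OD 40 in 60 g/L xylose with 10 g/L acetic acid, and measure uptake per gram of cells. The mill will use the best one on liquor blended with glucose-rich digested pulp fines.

Book twice the space and add a glucose-grown inoculum of all ten strains. The mill's blend forces a shift from glucose to xylose in acid. Your xylose-grown cells skip that shift, so a strain that adapted by shifting faster could rank last despite being your best choice.

Harvest both sets while sugar remains, wash, and pitch promptly. Calculate uptake over the same period from time zero, delay included, stopping before any flask empties of xylose. Rank each set against its matching parent. Reversal is unproven for your species, so compare the orders, and prefer the glucose-grown one if they conflict.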